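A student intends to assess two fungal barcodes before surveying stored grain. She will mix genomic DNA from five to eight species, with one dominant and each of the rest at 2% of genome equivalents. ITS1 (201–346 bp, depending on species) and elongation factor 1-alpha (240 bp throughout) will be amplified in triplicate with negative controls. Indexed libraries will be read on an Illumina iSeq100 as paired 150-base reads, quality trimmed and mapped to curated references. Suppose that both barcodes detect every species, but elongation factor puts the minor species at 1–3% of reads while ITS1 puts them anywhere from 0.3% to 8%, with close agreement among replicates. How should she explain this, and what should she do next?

The share of reads from a species depends on how many target copies each genome supplies and how efficiently those copies are amplified and sequenced. Elongation factor 1-alpha is usually present at one or a few copies per genome, and this amplicon has a constant length, so its reads should roughly track genome equivalents. ITS1 lies in the ribosomal repeat, whose copy number ranges from tens to hundreds among fungi. Its variable length also favors shorter products during PCR and clustering, and differences in GC content or primer match can add further bias.

Paired 150-base reads cannot overlap across the longest ITS1 products, which would matter if she had to merge them. She is mapping to curated references, however, which needs no overlap, and 150 bases of ITS1 will generally distinguish members of a small, known mixture.

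She should therefore explain the result as reproducible, species-specific bias in ITS1, most likely from copy number combined with amplification differences. Relative to the expected 2%, ITS1 ranges from about sevenfold too low to fourfold too high, whereas elongation factor stays within twofold. Close replicates show that ITS1 is precise and make random sampling an unlikely cause, but they do not make it accurate. Both markers work for detection at this level, and elongation factor is the better measure of relative abundance.

Next, she should repeat the comparison with different species dominant, then test known mixtures spiked into grain DNA extract and confirm that her elongation factor primers and references cover the expected storage fungi. If she wants to separate the causes of the ITS1 bias, digital PCR against a single-copy gene will measure the copy number contribution. She can then use elongation factor for proportions in the survey, keeping ITS1 where its multiple copies and larger databases help to find rare or unexpected taxa.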